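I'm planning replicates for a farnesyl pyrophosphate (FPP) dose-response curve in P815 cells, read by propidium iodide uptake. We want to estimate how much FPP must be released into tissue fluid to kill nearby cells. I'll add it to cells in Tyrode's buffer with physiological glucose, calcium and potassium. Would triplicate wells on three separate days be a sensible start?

Before counting replicates, consider that your compound enters a buffer in which it can partly precipitate. Any resulting loss would recur in every well, so repetition wouldn't remove it. With FPP, calcium probably reduces the available dose, and assays designed to economise on lipid withhold it at first.

Your question, though, concerns tissue fluid, where calcium is always present. Released FPP would face it immediately, so any such loss belongs in your estimate. Calcium throughout is the right condition.

Go ahead with triplicates on three days. Space the doses closely through 30–60 µg/mL, extend the range on both sides, and include vehicle controls. Fit each day separately and treat days as your independent replicates.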